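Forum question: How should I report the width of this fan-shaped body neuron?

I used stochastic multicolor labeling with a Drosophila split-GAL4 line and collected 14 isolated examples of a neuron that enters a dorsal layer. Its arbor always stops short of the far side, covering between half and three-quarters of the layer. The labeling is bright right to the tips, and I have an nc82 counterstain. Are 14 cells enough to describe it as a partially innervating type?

Best answer: Your limitation is that you have one line. A driver can apparently shorten the arbors it labels, and more brains would repeat that error. Bright tips argue against missed branches but cannot show normal growth.

Divide each arbor's width by its layer's width and locate the edges against nc82. Wandering endpoints that ignore anatomical boundaries are suspicious, though consistent ones prove little. Then measure known cell types in your line, including in crowded brains you discarded. If several are shorter than in other lines, your line is implicated.

Most importantly, find your neuron with another driver, ideally sharing neither hemidriver, using the same reporter and protocol. An electron microscopy reconstruction from another genotype also works. Match it by soma, tract and other arbors, never by the disputed width.

If partial coverage recurs, accept it. If the arbor is full, use that extent. Otherwise report "14 cells, one line, putative type, coverage possibly underestimated," and model both extents. Evidence for this artifact is qualitative and its frequency is unknown, so let these checks decide.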